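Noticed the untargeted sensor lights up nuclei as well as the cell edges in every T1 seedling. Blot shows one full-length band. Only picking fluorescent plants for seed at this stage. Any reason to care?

No, that's what an untargeted sensor should look like, so carry on picking. Soluble fluorescent proteins routinely enter plant nuclei, and even fusions carrying two fluorescent proteins often get in over time. The bright edges are the thin layer of cytoplasm pressed against the wall by the vacuole, and the nucleus stands out because it is a comparatively thick volume. Your single full-length band also argues against the main worry, a cleaved fluorescent protein.

I'd keep ten or so independent, healthy plants with clear, moderate, even fluorescence, and harvest their seed separately. The very brightest often carry multiple insertions and are more prone to silencing. In the T2, look for about three fluorescent seedlings to every dark one to find likely single-locus lines.

When you start measuring, describe the sensor as nucleocytosolic and either analyze nuclei separately or include them consistently. You'd only need a nuclear export signal if a later experiment required a cytosol-only readout.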